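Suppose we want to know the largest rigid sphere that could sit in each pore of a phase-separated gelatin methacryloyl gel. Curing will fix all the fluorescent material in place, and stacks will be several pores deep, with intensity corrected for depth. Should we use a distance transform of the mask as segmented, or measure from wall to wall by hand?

Truncated pores are a common concern, but these stacks are deep enough to contain whole ones. More interesting is that the transform treats every bright outline alike. That causes error when some outlines belong to things other than the boundary of interest. In studies of wall spacing, matrix droplets trapped during coarsening shrink the diameters and can make one formulation seem finer.

Here, however, the wanted quantity is clearance. An immobile droplet obstructs a rigid sphere just as a wall does, so it belongs in the measurement. A line drawn past it would overstate the available room.

Use the distance transform on the unaltered mask. Take twice the maximum calibrated distance in each pore, and report it as the largest inscribed diameter.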